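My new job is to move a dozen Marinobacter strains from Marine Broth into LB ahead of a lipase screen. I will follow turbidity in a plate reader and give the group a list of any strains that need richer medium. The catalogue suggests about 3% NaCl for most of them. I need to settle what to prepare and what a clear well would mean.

The usual approach is to copy the catalogue NaCl into LB and call the non-growers fastidious, but that can confuse unsuitable salt with missing food. In Halomonas, about a fifth of strains fail that way, mostly those listed at no more than 5%, and 8% NaCl alone recovers roughly three quarters of those low-salt cases. I cannot assume those proportions for Marinobacter, but they give me a reason to check.

I will make LB with 10 g tryptone and 5 g yeast extract per litre at three total NaCl levels: 80 g per litre, the Halomonas default; 20 g, its fallback; and the catalogue amount. Marine Broth wells will show whether the stocks are alive. I will preculture in each test medium near the recommended temperature, wait up to 14 days from frozen stock, and confirm positives by subculturing at OD600 0.05 against matching blanks.

I will report a nutrient need only if supplying that nutrient restores growth. The salt comparison goes first, and strains that fail throughout will stay in Marine Broth.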